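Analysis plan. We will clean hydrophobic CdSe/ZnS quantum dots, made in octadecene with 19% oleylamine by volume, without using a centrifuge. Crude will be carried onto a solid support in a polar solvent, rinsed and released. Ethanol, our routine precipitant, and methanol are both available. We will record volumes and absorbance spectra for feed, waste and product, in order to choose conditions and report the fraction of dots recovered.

Octadecene stays a separate phase in methanol, and under that condition silanized nonporous glass beads retain the dots. We will not assume that precipitation gives capture, because ethanol agglomerates do not visibly adhere to flat slides, and their retention in a bed is unsettled.

A small bead column will be loaded and washed with methanol, washed with ethanol, and eluted with hexane. Dots in each fraction will be counted as dilution-corrected first-exciton absorbance times volume, with about 80% of the feed expected in the product. If this column retains them, we will adopt methanol loading.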